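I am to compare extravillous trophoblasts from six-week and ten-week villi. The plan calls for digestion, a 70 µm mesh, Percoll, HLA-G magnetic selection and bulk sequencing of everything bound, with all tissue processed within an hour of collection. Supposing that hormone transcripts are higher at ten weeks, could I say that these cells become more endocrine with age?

Unequal storage would be most people's worry, but the one-hour limit covers that. What bothers me is treating "bound" as a cell type. Labels are often shared, and whatever shares one lends its traits to the target. I remember G42, a mouse reporter for fast-firing neurons that marks quite different, slower cells in another brain region.

Here I could be collecting pieces of syncytiotrophoblast, each with 5–15 nuclei and plenty of hormone RNA. If older villi shed more during digestion, I would mistake that for maturation.

These fragments do accompany HLA-G-selected cells, even after mesh and Percoll. Weak HLA-G positivity is probably why, though I can't exclude trapping. I'll inspect every eluate with bright field and Hoechst, then pipette the large multinucleated bodies away from the small single cells. Before lysing, I'll recount, aiming for none among 600 objects, which means below about 0.5%.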